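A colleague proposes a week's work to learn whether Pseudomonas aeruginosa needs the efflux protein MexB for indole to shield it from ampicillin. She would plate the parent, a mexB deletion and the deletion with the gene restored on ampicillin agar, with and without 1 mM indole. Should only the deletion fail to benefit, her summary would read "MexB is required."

My review is that even successful gene restoration would support that statement only at 1 mM. In this species, mexB mutants on ampicillin agar are protected by less indole than the parent, although they lose protection at another concentration.

She should equalise ampicillin inhibition across strains, then compare 0, 0.25, 1 and 2 mM indole, each with a drug-free control. A reproducible rise in the deletion's ratio of drug to drug-free colonies, relative to no indole, rules out a strict requirement. I would approve the work with those plates added.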